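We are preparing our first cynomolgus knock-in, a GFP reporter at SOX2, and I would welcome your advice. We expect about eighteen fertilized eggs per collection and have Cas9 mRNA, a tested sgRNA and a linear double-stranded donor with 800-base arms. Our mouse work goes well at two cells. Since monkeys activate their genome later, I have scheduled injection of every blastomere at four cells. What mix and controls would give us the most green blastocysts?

Change the schedule first, because it matters more than the mix. The mouse advantage does not seem to carry over, even when injection is moved toward monkey genome activation. Expect zygotes to do best, 2-cell embryos much worse and 4-cell embryos worst.

1. Look for two pronuclei from about six hours after sperm injection, and inject 1–3 pl once they appear.
2. Use Cas9 mRNA and donor at 100 ng/µl each, with sgRNA at 50 ng/µl.
3. Include CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each. This temporarily suppresses microhomology-mediated end joining, which competes with donor-directed repair, and may give about half again as many positives.
4. Divide each collection between POLQ and control guides for at least three rounds, comparing within collections.
5. Verify knockdown by quantitative RT-PCR, count green blastocysts per injected embryo, and sequence both junctions.

The stage ranking rests on limited evidence, so the gap at SOX2 is uncertain. Inject later only if doing so beats zygotes injected in the same round.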